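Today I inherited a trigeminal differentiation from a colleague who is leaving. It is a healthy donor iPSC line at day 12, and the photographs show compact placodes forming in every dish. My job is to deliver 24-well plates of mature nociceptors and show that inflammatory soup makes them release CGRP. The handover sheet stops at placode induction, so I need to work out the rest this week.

Trigeminal placodes seem to need the flat cells around them to remain peptidergic. My instinct would be to pick the clusters for purity, but then RUNX1 would rise and CGRP would disappear. Leaving the dishes alone would preserve the fate but let them overgrow. I therefore need to passage everything together.

1. I will coat the plates with Matrigel for replating around day 15. Combined with forskolin, it reduces apoptosis.
2. I will lift the complete culture with Accutase, watch digestion under the microscope, and pipette gently to single cells. Keeping the flat cells here matters most.
3. I will resuspend in medium with N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin.
4. I will seed 200,000 total cells/cm², so each 1.9 cm² well gets 380,000.
5. I will grow them to day 55 or beyond. The presumed fate signal is unidentified, so I won't thin out the flat cells by sorting or antimitotics without testing the consequences.
6. I will co-stain mature wells for CGRP and a neuronal marker. Most neurons should be positive, although the wells will remain mixed. Persistent RUNX1 and RET without CGRP would tell me they became non-peptidergic. About half the neurons should also respond to 10 µM capsaicin.
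7. I will measure CGRP by ELISA after 24 hours of soup and divide by the vehicle value, expecting about three- to fivefold. Four hours of 80 mM KCl will be my positive control. Forskolin stimulates release itself, so every condition gets the same amount.
8. I will check that 10 µM sumatriptan, present for one hour beforehand and throughout stimulation, suppresses the response.

This approach has had little replication, so I will treat the first batch as a test of our donor line before promising more plates.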